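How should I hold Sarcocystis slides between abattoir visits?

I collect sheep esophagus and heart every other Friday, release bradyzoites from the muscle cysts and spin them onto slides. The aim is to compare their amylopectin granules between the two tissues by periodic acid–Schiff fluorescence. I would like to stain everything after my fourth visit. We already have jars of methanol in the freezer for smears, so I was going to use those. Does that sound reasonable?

I would give each slide 30 minutes in 4% paraformaldehyde made up in phosphate-buffered saline (PBS), then leave it submerged in plain PBS at 4 °C. Do this for both tissues on every visit.

The habit of putting carbohydrate specimens in alcohol comes from glycogen, which water can wash out. Your granules are starch-like and insoluble, so they should not need that protection. With the related parasite Toxoplasma, using −20 °C methanol as fixative and storage medium makes the stain fluoresce less. Broad patterns remain visible, but parasites look poorer in amylopectin at any set threshold.

Applying this to Sarcocystis is an inference, and even for Toxoplasma there is no firm figure for the loss. You can check by dividing one suspension between the two treatments, staining them together and photographing them at the same unsaturated exposure. Compare briefly stored and six-week-old PBS slides too, because a safe holding time has not been defined.

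Avoid the compromise of paraformaldehyde followed by the methanol jar. It is unclear whether the dimming comes from fixation or from storage.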